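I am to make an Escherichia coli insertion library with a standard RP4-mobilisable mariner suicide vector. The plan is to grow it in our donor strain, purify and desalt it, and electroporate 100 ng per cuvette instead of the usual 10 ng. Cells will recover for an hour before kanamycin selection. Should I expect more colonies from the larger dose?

Arcing is the obvious worry with extra DNA, but this preparation will be desalted.

What catches my eye is the tenfold push on a delivery step. Such pushes can reduce output when the means of delivery also does harm. With this very vector, surplus RP4 donors can mate with a recipient repeatedly and kill it, because the incoming DNA lacks the exclusion gene trbK, whose product would limit further mating.

That injury needs live donors with working transfer machinery, though. Mine only grow the plasmid, and they are gone after purification. Each cuvette gets one pulse, and nothing in it can mate.

So I expect more colonies, though perhaps not ten times more if uptake starts to saturate. With no donors to exclude, trbK has nothing to offer. I'll use the vector as it is, electroporate 100 ng, allow the hour's recovery and plate on kanamycin.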